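A little undissolved powder at the bottom of a tube can betray a failed cellulose analysis. The standard hour in sulfuric acid suits fine grades, but probably penetrates some coarse clumps too slowly, so their glucose is undercounted. Milling and longer soaking improve recovery. Any test that works from the outside inward can end up measuring ease of entry.

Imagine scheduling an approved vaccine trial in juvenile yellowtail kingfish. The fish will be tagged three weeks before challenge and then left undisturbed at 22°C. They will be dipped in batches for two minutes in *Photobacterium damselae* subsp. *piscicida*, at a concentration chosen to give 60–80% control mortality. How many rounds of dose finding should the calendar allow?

By challenge day these animals will have healed surfaces, and a fleeting exposure may scarcely get past them. Skin and mucus probably hinder the bacterium as dense packing hinders acid. Mortality stays low and disorderly even at 10⁷ CFU/mL, so successive rounds could consume weeks and fish without yielding a usable dose.

Schedule one pilot, about three weeks ahead, with approval to make a 1–2 mm tail cut under anesthesia before dipping. This makes mortality climb with concentration. Unlike a clump of powder, skin may contribute to the effect being measured, so protection acting there could be missed. Test four tenfold steps from 10⁴ CFU/mL, using about twenty unvaccinated fish per dose across two tanks, plus intact comparisons. On challenge day, allow time to cut every fish identically. Then divide each marked group evenly among shared tanks. Uninjured fish rarely contract the infection from companions, but cut ones may, so keep cut, sterile-bath controls both there and on separate water.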